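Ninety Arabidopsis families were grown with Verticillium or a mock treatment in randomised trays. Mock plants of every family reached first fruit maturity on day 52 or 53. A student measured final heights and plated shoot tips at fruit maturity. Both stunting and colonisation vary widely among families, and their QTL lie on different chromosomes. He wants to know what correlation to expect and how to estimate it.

Traits with separate QTL can correlate when families develop at different speeds. For example, slow families may be both more stunted and less colonised. Here all families mature within a day of one another, so there is practically no variation in timing to connect the traits. The usual expectation of little correlation is reasonable, and an ordinary correlation is the right analysis.

1. For each family, calculate H as mean inoculated height divided by mean mock height. The ratio compensates for inherited differences in stature. Calculate C as the percentage of plated tips yielding fungus.

2. Each value arises from a population mean, a genetic deviation and an error. Write H = mean(H) + g + e and C = mean(C) + k + f.

3. Randomisation makes genotype unrelated to growing position, so the covariance reduces to cov(H,C) = cov(g,k) + cov(e,f).

4. Loci on different chromosomes assort independently, so the mapped loci are expected to contribute nothing to cov(g,k). If undetected loci and errors are also unshared, the whole covariance is zero. Dividing by the two standard deviations gives an expected correlation near zero.

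5. To estimate it, let x and y be each family's deviations from the means of H and C. Calculate r = Σxy / √(Σx² × Σy²), and inspect the scatter plot for curvature or outliers.

6. Resample whole families with replacement a few thousand times, recalculating r each time. Take the middle 95% as the interval. With ninety families, chance alone readily gives values within about 0.2 of zero.

A clear departure from zero would justify looking for undetected shared loci or tray effects. Otherwise, he can report no detectable association, with no adjustment for maturity. He should continue to score both traits, since height would tell him little about fungal spread.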